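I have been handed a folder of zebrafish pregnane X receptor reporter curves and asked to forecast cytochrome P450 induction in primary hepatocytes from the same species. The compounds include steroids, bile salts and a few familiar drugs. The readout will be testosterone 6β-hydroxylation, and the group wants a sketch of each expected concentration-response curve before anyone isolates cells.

Each sketch needs a midpoint and a height. I can borrow approximate midpoints from the reporter, but copying its heights could reverse the real order. Liver cells may dispose of steroids and bile salts faster than reporter cells do, so I should allow for those compounds falling short.

I will draw androstanol with a midpoint near 20 μM and phenobarbital with one near 1 mM. Phenobarbital gets a plateau about twice as high, although androstanol wins in the reporter. Fish have no constitutive androstane receptor, but that gives me no reason to draw a flat line, because phenobarbital activates their pregnane X receptor at high concentrations.

The evidence behind these heights is thin, so I will label them provisional. To check them, I need 48-hour exposures, phenobarbital up to 3 mM, viability measurements and a Hill fit for each compound. The clearance explanation is untested too. Wherever a good agonist induces weakly, I will ask for replenished wells and see whether activity rises.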